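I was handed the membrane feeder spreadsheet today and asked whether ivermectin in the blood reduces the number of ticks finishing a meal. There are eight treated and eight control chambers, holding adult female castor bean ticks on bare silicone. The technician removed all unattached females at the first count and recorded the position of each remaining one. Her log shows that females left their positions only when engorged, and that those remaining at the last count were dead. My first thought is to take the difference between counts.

A fall in attached ticks equals completed meals only if every feeder is seen, none joins later, and those leaving are full. Larvae on a mouse hide and attach late, which inflates apparent efficacy and would make me collect replete ones instead. These adults sat in plain view with no loose females to replace them, so my subtraction holds.

I will take first minus last count for each chamber, average for control (C) and treated (T) chambers, and report 100 × (C − T) / C, using chambers as replicates.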